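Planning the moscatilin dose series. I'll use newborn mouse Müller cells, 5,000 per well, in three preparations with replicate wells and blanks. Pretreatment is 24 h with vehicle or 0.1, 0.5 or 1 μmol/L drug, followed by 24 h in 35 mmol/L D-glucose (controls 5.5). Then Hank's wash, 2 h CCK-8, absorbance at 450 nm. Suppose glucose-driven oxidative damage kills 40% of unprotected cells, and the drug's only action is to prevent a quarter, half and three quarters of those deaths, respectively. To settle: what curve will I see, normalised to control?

With 40% of unprotected cells dying, preventing a quarter, half and three quarters of those deaths leaves losses of 30%, 20% and 10%. The question is whether absorbance follows survival.

An extra 29.5 mmol/L glucose raises osmolarity by roughly 10%. Müller cells regulate their volume well, so this is unlikely to add appreciable death, and the stated loss is oxidative. An osmotic control, such as matched mannitol, would help establish that mechanism in practice but does not alter this prediction.

CCK-8 also reports reducing activity per cell, which glucose could shift. Hiding the injury would require survivors to produce about two thirds more signal each, which is unlikely. A smaller shift would scale all the high-glucose groups together and preserve their order. The wash removes most residual drug and the differing media, while 5,000 seeded cells read after two hours should ordinarily be within the linear range.

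After blank subtraction, expect a steady, partial rescue: control 100%, high glucose with vehicle about 60%, and about 70%, 80% and 90% at 0.1, 0.5 and 1 μmol/L. On a linear concentration axis, the curve rises most steeply at first and remains below control at the top dose.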